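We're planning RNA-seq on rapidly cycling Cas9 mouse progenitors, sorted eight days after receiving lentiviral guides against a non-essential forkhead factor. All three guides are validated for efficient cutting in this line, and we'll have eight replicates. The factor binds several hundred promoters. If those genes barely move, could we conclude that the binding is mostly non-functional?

The obvious objection is inactive guides, which your validation answers.

I'm more concerned about the days in which nobody is looking, because living systems can clear away a change after it occurs. Small clots sent into a rat's brain really do plug vessels, yet a search one day later may find none.

Your bound genes could similarly shift and return, perhaps as cells with intact function gain ground or as knockouts compensate. You would then label working sites as inert.

So that result would be inconclusive. In pools like yours, hundreds of genes can respond on days 3–5 with the signature gone by about day 7, and neither sorting nor a non-essential score protects you. This hasn't held in every lab, so test it directly. Move the main harvest to day 4, keep a smaller day-8 set, and give each its own controls. Confirm protein loss, and check that early fold changes agree across guides before judging the binding.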